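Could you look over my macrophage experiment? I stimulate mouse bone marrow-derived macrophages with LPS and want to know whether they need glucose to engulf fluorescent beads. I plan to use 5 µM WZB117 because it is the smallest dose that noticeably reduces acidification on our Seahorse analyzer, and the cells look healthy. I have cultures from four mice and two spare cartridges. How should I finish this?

Use those cartridges to find out whether any dose blocks glycolysis while sparing respiration. In activated human CD4+ T cells, WZB117 can reduce oxygen use at roughly a hundredth of the concentration that stops glycolysis. If macrophages behave similarly, you could blame glucose for a respiratory defect. Findings differ among labs, so your cells need their own curves.

Take baselines in glucose-free medium with glutamine. Inject vehicle or 1, 5, 12.5, 25, 50 and 100 µM into separate wells, and watch for 25 minutes. This interval matters most, because falling oxygen consumption cannot come from blocking a sugar that is absent. Then supply 1 g/L glucose, followed by 4.5 g/L 2-deoxyglucose to confirm glycolytic acidification.

Plot the fraction of vehicle's glucose-induced acidification that each dose removes. Beside it, plot pre-glucose oxygen consumption over baseline, normalized to vehicle. Keep only doses that strongly suppress glycolysis while respiration and survival match controls, and recheck under your bead assay conditions. There may be none, in which case measure engulfment after removing and restoring glucose.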